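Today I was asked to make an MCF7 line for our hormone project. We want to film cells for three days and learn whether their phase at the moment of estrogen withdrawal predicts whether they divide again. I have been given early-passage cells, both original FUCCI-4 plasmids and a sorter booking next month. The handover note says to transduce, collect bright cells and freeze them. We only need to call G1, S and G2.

Since my readout is whether cells divide, I must avoid building a line that already struggles to do so. Stable lentiviral H1-Maroon1 can hold back U2OS proliferation. The evidence is narrow, and I cannot assume the same for MCF7. Still, I have no use for a condensation marker, and the other three reporters work in MCF7, so I will delete it before packaging.

That means confirming the EcoRI sites in the SLBP plasmid, cutting, purifying and religating the backbone, and sequencing the junction. I lose my only constant color, so I will put different resistance genes on the two vectors and use double selection.

The instruction to collect bright cells also worries me. Geminin-low cells at the very top for Cdt1 and SLBP are often quiescent or senescent, and I might score them as G1 cells stopped by estrogen withdrawal. I will take modest Cdt1 and moderate SLBP for G1, and stain a spare dish for Ki67 and p21 to place the cutoff.

Before withdrawing anything, I will check that the line grows like parental MCF7.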